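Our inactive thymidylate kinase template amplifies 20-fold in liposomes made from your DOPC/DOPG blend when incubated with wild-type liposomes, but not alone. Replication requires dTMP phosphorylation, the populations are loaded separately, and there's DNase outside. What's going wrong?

My best bet is cross-feeding: wild-type liposomes make dTDP and dTTP, which reach the mutants. DNase won't stop that. Despite their charge, nucleotides can escape these liposomes, especially after osmotic stress or freezing, and escaped kinase can also make them outside.

Add about 30 mol% cholesterol to tighten lipid packing, scaling the phospholipids proportionally. Repeat your mixing test with and without it, since it may only partly suppress cross-feeding.

If mutants still amplify, add apyrase or alkaline phosphatase outside, checking that wild type still amplifies. If mutant amplification disappears, keep the scavenger, wash the vesicles and match osmolarities.

If it persists, suspect fusion, particularly with high magnesium. Load the populations with different fluorescent dextrans and look for double positives. Then reduce DOPG, add 1 to 2 mol% PEG-lipid, dilute the suspension, and never freeze or pellet the populations together.

Also run wild-type-only liposomes through your mutant qPCR assay, since cross-detection could mimic rescue. Distinct barcodes would fix that.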